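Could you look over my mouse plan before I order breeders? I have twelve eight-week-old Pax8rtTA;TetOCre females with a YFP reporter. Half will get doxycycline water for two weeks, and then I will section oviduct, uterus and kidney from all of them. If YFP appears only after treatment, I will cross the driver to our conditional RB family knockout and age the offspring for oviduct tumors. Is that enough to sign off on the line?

Most people would start with those Pax8 organs, but they can look clean while thymic epithelium recombines without doxycycline. With the RB family disabled, the thymus can enlarge until breathing fails. Choose tissues by where your mutation is dangerous too: add ovary and, crucially, thymus from both groups. Stain thymic sections for EpCAM and score the percentage of epithelial cells expressing YFP. Little is published on this leak, so your untreated animals are the key test. If they show labeling, pilot the knockout with and without doxycycline, comparing thymi against Cre-negative littermates.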